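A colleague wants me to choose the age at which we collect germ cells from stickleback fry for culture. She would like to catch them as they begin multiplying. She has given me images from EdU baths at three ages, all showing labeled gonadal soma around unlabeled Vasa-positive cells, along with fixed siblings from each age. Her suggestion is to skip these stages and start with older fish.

These images arise only where cells both copy DNA and incorporate the supplied analog. Larval zebrafish germ cells can multiply yet stay blank amid well-labeled soma, so her somatic signal can't prove ours are resting. Labs disagree about this, and sticklebacks need their own check: do germ cell totals climb across her three ages? I'll count them in the siblings and stain for phospho-histone H3 with tyramide, bypassing uptake. Taking nucleus-wide staining as positive, I'll compare 100 × positive germ cells / all germ cells before choosing an age.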